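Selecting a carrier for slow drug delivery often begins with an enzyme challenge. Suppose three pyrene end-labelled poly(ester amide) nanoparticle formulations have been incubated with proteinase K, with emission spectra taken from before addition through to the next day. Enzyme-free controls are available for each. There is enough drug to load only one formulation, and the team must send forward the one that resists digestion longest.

Choosing the formulation with the smallest final change in pyrene's I_III/I_I seems sensible, but it can select the least durable carrier. The ratio starts near 0.61, as in water, climbs to roughly 0.67–0.69 during degradation, and may then partly retreat. A quickly digested carrier can therefore finish close to its baseline.

Instead, subtract each intact value, plot the whole rise against its control, and advance the formulation that peaks latest. Extend any run still climbing. Peak time gives a ranking only, since degradation continues afterwards and drug release needs its own measurement.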